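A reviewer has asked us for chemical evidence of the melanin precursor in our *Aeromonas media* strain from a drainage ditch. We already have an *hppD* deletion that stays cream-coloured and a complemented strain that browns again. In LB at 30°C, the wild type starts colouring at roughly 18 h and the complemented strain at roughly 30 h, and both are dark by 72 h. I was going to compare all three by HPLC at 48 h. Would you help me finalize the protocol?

Replace the shared 48 h harvest with samples tied to each strain's first colour. Homogentisate (HGA) can be at its highest when browning just becomes visible and scarce half a day later, with plenty of darkening still ahead. At 48 h, all three strains could look negative, appearing to contradict your genetics.

Plan to sample the wild type at about 12, 18, 24 and 30 h, and the complemented strain at about 24, 30, 36 and 42 h. Sample the deletion at all those times. Follow the cultures by eye or by filtrate absorbance at 400 nm, and shift the schedule if colour arrives early or late. If you must cut back, keep the first-colour samples and their matching deletion controls. I would keep the series if you can, as the timing is based chiefly on one strain with defective HGA breakdown, and the exact peak is uncertain.

Process every tube as you take it. Pellet the cells at 16,000 × g for 10 min, acidify the supernatant with glacial acetic acid at 100 µL per mL, centrifuge once more and hold at −20°C. On the day of analysis, dilute threefold into 10 mM acetic acid and use a 0.45 µm filter.

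Run 20 µL injections on a 4.6 × 250 mm, 5 µm C18 column at 1 mL/min, with a mobile phase of 10% methanol and 90% 10 mM acetic acid. Follow HGA at 290 nm, where it should appear at around 8.7 min, and L-DOPA at 260–280 nm. Assign peaks against your own standards, then confirm by spiking or by negative-ion electrospray at m/z 167 and 196, respectively.

The reviewer needs to see HGA and colour disappear together in the deletion and return together on complementation. L-DOPA in all three strains would not undermine that, because it occurs in unpigmented cultures too. Should either brown strain lack HGA, try earlier samples before drawing a conclusion.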